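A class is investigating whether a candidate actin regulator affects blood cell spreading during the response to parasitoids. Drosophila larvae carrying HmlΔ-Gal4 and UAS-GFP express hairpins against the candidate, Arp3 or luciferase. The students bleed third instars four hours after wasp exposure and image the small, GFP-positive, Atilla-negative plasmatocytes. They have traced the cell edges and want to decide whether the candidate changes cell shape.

**1. What is the conventional design, and when does it fail?**

It pairs HmlΔ-Gal4 with an Arp2/3 or WAVE positive control. Both parts fail when the cells of interest are lamellocytes, which switch this driver off and keep their outlines without those proteins. Lamellocyte work calls for Tep4-Gal4, active in both progenitors and lamellocytes, with frl, Rac2 or Cdc42 RNAi as the control.

**2. Does the wasp exposure mean that this class needs new crosses?**

No. The design depends on the cell being scored, and these are plasmatocytes, collected well before induced lamellocytes accumulate. HmlΔ-Gal4 has been driving the hairpins in them during larval growth. Their spreading depends on Arp2/3, so Arp3 is an informative control.

**3. How should the students reach a conclusion?**

They should calculate area and circularity, 4π × area / perimeter², and average each within a larva. After confirming that Arp3 RNAi deforms the cells, they should compare the candidate with luciferase. A difference should be confirmed with a second hairpin, while an unchanged shape calls for checking protein loss.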